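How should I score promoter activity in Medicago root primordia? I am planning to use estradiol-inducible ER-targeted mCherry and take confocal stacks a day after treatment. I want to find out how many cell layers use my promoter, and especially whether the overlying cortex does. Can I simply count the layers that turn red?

Red images combine reporter made locally, autofluorescence, and possibly signal from neighbors. One inducible ER-mCherry cassette gives a weak nuclear and cytoplasmic halo in Arabidopsis roots. That is not established in Medicago, but it could inflate your count. Check thin sections through dim nuclei, exposing for those cells, and leave purely diffuse signal unassigned, without ruling out very weak expression. For the boundary, use the same promoter with ER-targeted CFP in a clearly inducing line. Image wild type identically, and count only layers with a clear ER network or perinuclear ring above background.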